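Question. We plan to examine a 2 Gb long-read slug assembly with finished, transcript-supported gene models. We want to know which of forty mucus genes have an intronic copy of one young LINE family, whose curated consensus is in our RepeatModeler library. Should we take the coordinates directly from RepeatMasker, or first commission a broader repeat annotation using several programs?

Model answer. Relying on one recognition method is risky when the answer sums over different forms, since those it cannot see are reported as missing. In slugs, RepeatModeler and RepeatMasker can overlook most tandem sequence. A genome-wide total or a softmask for gene prediction therefore needs Tandem Repeats Finder, run after interspersed repeats are hardmasked.

Satellites may well go unmarked in this assembly too. However, the question concerns one known interspersed family, whose young copies closely match the supplied consensus. Marking more satellites would neither create nor remove those matches, and the gene models are already fixed. No total or class percentage enters the answer.

Take the direct route. Run RepeatMasker, select that family's hits, intersect them with the introns of the forty genes, and report each insertion's position and length.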